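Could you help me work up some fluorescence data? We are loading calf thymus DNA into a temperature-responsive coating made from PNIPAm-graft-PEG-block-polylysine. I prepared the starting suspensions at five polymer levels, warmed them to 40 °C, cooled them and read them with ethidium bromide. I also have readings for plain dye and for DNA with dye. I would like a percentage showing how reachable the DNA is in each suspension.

Each reading combines light from DNA-bound ethidium with background from free dye. Your copolymer may dim that background by about a quarter, so a suspension matching plain dye could still contain considerable reachable DNA. That estimate is preliminary, so measure the effect yourself.

First, remake the series with DNA-free polymer-plus-dye blanks at all five levels. Next, warm, cool and read everything together, including both references. Finally, report 100 × (suspension − its own blank)/(DNA with dye − plain dye). Hold off on percentages until then.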